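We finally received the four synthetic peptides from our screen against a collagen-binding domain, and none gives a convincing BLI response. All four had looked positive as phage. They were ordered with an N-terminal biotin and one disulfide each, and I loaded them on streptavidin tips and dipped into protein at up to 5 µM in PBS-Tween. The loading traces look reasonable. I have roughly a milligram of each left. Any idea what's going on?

Most likely the peptides bind too weakly to see at 5 µM. Multivalent phage can look strongly positive with peptides whose individual affinities are 50 µM or worse. The next suspects are the biotin, which may block a needed free amino terminus or hold the peptide too close to streptavidin, and incomplete disulfide formation. Good loading excludes none of these.

I'd first restore avidity. Premix peptide with streptavidin-HRP at about four peptides per streptavidin, and titrate from roughly 100 nM complex downward on target coated as in your phage ELISA. Include biotin-only and no-target controls. This takes only micrograms, and a specific signal points to weak affinity. Also check that your protein batch binds collagen, and confirm oxidation by LC-MS (2 Da below the reduced mass). Keep DTT and TCEP out.

Then compete each phage with its peptide at up to 200 µM, which uses about 20 µg per 50 µL well, on directly coated target with matched DMSO. Inhibition gives you a rough ranking. For positives, retry BLI up to 50 to 100 µM protein with reference tips.

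If both assays are negative, confirm that soluble target competes with the phage, then remake the best one or two with the phage's exact amino terminus and flanks, a C-terminal spacer and biotinylated lysine, and a terminal amide.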